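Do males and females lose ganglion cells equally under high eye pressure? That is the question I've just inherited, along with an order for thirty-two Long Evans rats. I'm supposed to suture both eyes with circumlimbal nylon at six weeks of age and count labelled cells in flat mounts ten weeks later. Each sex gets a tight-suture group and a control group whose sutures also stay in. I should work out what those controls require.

My first instinct is to seat the slipknot neatly, see a normal pressure and move on. That won't do. In these rats, a snug loop with no immediate effect turns about half of eyes persistently hypertensive within three to five weeks, and those eyes lose the very cells I'm counting. I would underestimate loss, and if more controls happened to fail in one sex, I could mistake that for a sex difference.

So I want visible space under every control loop. Even then some eyes will go up, which means I need a pressure history for each one.

I'll start with a week of alternate-day tonometer habituation and a baseline. After the two-minute surgical reading, I'll reserve Wednesdays from 10 am to noon for awake measurements, all ten weeks. Two values within 2 mmHg get averaged, and otherwise I take the median of three.

The rule goes in the protocol tonight, identical for both sexes. I'll exclude control eyes with fewer than 80% of readings below 20 mmHg, then average the remaining counts within each rat.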